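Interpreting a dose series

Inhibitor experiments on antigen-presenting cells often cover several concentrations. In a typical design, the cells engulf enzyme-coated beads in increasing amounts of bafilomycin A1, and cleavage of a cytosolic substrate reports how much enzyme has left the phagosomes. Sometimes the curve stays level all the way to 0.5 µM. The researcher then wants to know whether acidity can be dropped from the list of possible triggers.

A level curve argues only against a need for strong acidification, since the top dose may still allow a small, sufficient fall in pH. This varies among laboratories and needs checking locally. Track pHrodo beads in treated cells and look for any rise above the initial fluorescence. Also neutralise by another route, maintaining just enough ammonium chloride to prevent that rise, and retest escape after checking the reporter. Escape that persists under both treatments, with confirmed neutralisation, supports independence. Inhibition by the base alone leaves mild acidity a candidate, although the base also disturbs trafficking.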